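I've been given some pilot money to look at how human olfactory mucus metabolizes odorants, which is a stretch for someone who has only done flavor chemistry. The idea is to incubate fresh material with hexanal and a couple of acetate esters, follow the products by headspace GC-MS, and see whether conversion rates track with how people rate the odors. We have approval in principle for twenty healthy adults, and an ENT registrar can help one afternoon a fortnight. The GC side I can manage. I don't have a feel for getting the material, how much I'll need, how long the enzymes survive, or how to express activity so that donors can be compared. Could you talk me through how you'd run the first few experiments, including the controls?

I'd develop the assay on saliva, then use three or four donors to establish collection, rates and stability before comparing people. Have the registrar place a small PVA sponge in the olfactory cleft endoscopically for five minutes, ideally without lidocaine, which can disturb smell and enzyme activity. Collect odor ratings first, after an hour without food or coffee. Weigh the sponges before and after, spin the fluid out cold, and clarify it. Expect roughly 20 to 100 µL per side and four or five donors per afternoon.

Even well-placed sponges may collect mostly respiratory mucus, so try a head-down lavage in the other nostril. With the donor kneeling, forehead on the floor, instill 1 mL of 37°C saline, wait one minute, then catch the drainage as they stand. Lavage is dilute but tends to be richer per unit protein in the olfactory gland marker LCN15. Your enzymes may not follow it, so compare activity and LCN15 per mg protein against a sponge from the lower nose. If lavage is more enriched and its rates are measurable, use it, which also frees you from the registrar's schedule.

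Start with 5 µL of mucus, or about 50 µL of lavage, in a final 100 µL of phosphate buffer near pH 7, with 10 to 50 µM odorant, in sealed glass vials at 37°C. Test substrates separately, since hexyl acetate and hexanal can both give hexanol. Stop separate vials at 0, 5, 15 and 45 minutes with saturated calcium chloride, confirm that this halts conversion, and add deuterated internal standards before SPME.

Esterases need no cofactor, but run hexanal with and without 1 mM NADPH for reduction or NAD+ for oxidation. Hexanoic acid needs acidification for headspace analysis. Include buffer with substrate, heated mucus, mucus alone and a sponge or saline blank, with porcine liver esterase as a positive control. Measure product formation, because hexanal also disappears by binding protein.

Don't assume the activity survives storage. Keep samples on ice, assay within two hours, and compare aliquots held for four hours or frozen at -80°C. If freezing preserves activity, you can batch the study. Leave out protease inhibitors, since some block esterases.

For the main run, choose a time giving under 20% conversion, with rate proportional to sample volume. For sponges, report pmol of product per minute per µL of mucus, with activity per mg protein as a secondary measure. For lavage, report per mg protein to cancel the dilution. Rates without added cofactor are probably more relevant to perception, though lavage dilutes the native cofactors. Twenty donors will reveal only correlations of about 0.6 or more, so choose one primary comparison and resample five people to check repeatability.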